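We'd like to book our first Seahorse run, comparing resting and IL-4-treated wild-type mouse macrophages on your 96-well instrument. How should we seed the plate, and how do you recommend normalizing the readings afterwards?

I would seed 50,000 macrophages per well in 80 µL and normalize to a nuclear count taken after the run. Assuming these are bone marrow-derived cells, harvest them on day 6 or 7 and aim for an even, nearly confluent monolayer. As this is your first run, include 30,000 and 80,000 cells per well too.

Leave the four corners with medium only for background, and use at least six wells per condition, ideally from each of three mice, with treatments interspersed across the plate. Rest the plate at room temperature for an hour before incubating, which reduces edge effects. Once the cells have attached, top up to 200 µL with or without IL-4 at a final 20 ng/mL for 24 hours, keeping M-CSF the same in both groups.

Hydrate the cartridge overnight at 37 °C without CO2. On the day, wash gently into XF medium at pH 7.4 with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, finishing at 180 µL, and incubate without CO2 for 45 to 60 minutes. For a mitochondrial stress test, start with final concentrations of 1.5 µM oligomycin, 1.5 µM FCCP and 0.5 µM each of rotenone and antimycin A. Try FCCP from 0.5 to 3 µM in spare wells of both groups, since their optima can differ.

Afterwards, stain with Hoechst at about 2 µg/mL, image the wells and report rates per 10,000 cells. This matters because IL-4 can change cell number. Without an imager, use a DNA assay such as CyQUANT. BCA protein is a workable fallback, but IL-4 can also change protein per cell. Check the monolayer before and after the run, as detached cells distort any of these methods.

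Expect higher basal and maximal respiration with IL-4, and treat each mouse as one replicate. A parallel plate for Arg1 or CD206 will confirm that the treatment worked if the metabolic difference is small.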